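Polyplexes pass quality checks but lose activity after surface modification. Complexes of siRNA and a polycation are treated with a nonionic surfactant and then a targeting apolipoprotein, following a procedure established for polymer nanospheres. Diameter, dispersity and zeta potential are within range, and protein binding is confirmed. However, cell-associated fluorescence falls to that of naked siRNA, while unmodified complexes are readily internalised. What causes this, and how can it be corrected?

The most likely cause is the surfactant step. Polysorbate 80 anchors ApoE on solid nanospheres, but can abolish polyplex uptake even while size and charge look normal and more protein binds. Polyplexes are reversible assemblies and may fall apart in culture medium after this treatment, though the mechanism is uncertain and other surfactants may differ. None of your checks shows that the siRNA remains inside.

To confirm this, compare uptake of untreated, buffer-only, surfactant-only, protein-only and fully coated complexes. Loss with surfactant alone identifies the damaging step. Run the same samples on an agarose gel before and after incubation in medium, with free siRNA as a reference. Run each with and without heparin to release the bound cargo. A free siRNA band without heparin shows leakage. If the procedure includes a spin or wash, check the supernatant too, since released siRNA would be discarded there.

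The simplest correction is to omit the surfactant and adsorb the apolipoprotein directly. Form the complexes for 20 to 30 minutes in a low-salt buffer, such as 10 to 20 mM HEPES at pH 7.4 with 5% glucose, then add protein for about an hour at room temperature. Titrate the protein, starting near 12.5 µg/mL for ApoE, because an excess can displace siRNA or compete for receptors. Expect a small gain over unmodified complexes with PEI, and probably more with a hydrophobic polymer, which holds ApoE better. Simply using less polysorbate is unreliable, since low concentrations can destabilise PEI complexes. If surfactant is essential, first check that it preserves uptake without protein, and consider a higher N/P ratio. Crosslinked complexes or covalently attached protein are the fallbacks.

If surfactant alone is harmless and the siRNA is retained, the next likeliest explanation is that the coating blocks cell binding without providing receptor-mediated uptake in return. Reduce the coating, remove unbound protein and confirm that the cells express the receptor. For ApoE, a lipidated preparation binds the LDL receptor much better. Also compare fluorescence after heparin release to exclude label loss or quenching.

Add uptake and siRNA retention in culture medium to the routine quality checks, and confirm recovery by knockdown, since cell-associated fluorescence includes particles stuck to the surface.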